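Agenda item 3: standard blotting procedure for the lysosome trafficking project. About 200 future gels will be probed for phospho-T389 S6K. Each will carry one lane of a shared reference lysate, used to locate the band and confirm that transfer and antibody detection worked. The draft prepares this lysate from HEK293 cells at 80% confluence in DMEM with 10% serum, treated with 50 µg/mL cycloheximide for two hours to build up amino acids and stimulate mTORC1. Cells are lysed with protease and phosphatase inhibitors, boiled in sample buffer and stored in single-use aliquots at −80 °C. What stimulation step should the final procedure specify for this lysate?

It helps to begin with what this lane has to do. It must show a clear band in the right place whenever transfer and detection have worked. Nobody will calculate results from its intensity, so the stimulation need not be maximal or physiological. The main way to fail would be to freeze a large batch with too little phosphorylated S6K.

The step we are taking on trust is that a translation inhibitor turns this pathway on. Could two hours of it turn the signal down instead? Cells cannot replace lost proteins during treatment, and severe stress can suppress mTORC1. However, S6K and the core mTORC1 proteins last much longer than two hours, and HEK293 cells tolerate this exposure. Meanwhile, amino acids accumulate because translation no longer consumes them, and the short-lived mTORC1 inhibitor REDD1 decays. Both changes favour T389 phosphorylation.

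You might also wonder whether insulin is needed, since mTORC1 requires growth factor input as well as amino acids. The 10% serum already supplies that, and fed cells at 80% confluence usually have a visible band even before treatment. Starving and refeeding would add handling and tighter timing without making the lane more useful.

Cycloheximide could certainly confuse a lysosome trafficking experiment, but your experimental cells never receive it. Heavily phosphorylated S6K also runs slightly slowly, though not enough to mislead you about which band it is. Finally, the inhibitors, boiling and single-use frozen aliquots protect the phosphate well over a long project.

Keep the stimulation as written: 50 µg/mL cycloheximide for two hours, on HEK293 cells at 80% confluence in DMEM with 10% serum. You can be confident that this will provide a suitable reference band.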